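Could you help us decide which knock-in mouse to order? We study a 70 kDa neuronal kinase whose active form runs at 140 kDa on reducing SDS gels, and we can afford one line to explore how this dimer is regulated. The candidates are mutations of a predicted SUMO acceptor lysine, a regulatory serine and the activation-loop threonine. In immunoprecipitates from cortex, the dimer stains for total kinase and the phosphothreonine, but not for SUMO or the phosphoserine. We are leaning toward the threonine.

Hold the order until you have probed monomers released from that dimer. A complex stable enough to survive SDS can display its activation loop on a blot while hiding SUMO and other phosphosites, so your data do not yet eliminate either alternative. Only a little qualitative evidence documents this behavior, but you can check your own kinase within days.

1. Make fresh immunoprecipitates with NEM and phosphatase inhibitors. Distribute the washed beads equally, and process one tube by your current protocol for comparison.
2. Give the remaining tubes a prolonged incubation in reducing 2× SDS loading buffer. This is the essential change. Use 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue.
3. Work out the duration yourselves, since there is no validated setting. Begin with 5, 15, 30 and 60 minutes at 95°C, and switch to longer, cooler incubations if you see fragmentation or aggregation.
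4. Follow total kinase and pick the least severe treatment that turns almost all dimer into monomer. Make sure the 70 kDa band grows, because otherwise you may just be losing protein.
5. Load that material beside the comparison sample and probe with all four antibodies, including positive controls for the modifications. Expect singly SUMOylated kinase at about 85–90 kDa, overlapping a total-kinase band.
6. Look for signal gained on dissociation. If the comparison lane already has plenty of modified monomer, isolate the dimer first and then dissociate it.
7. Validate any SUMO band with a SUMO protease. The lysine mutant expressed in cultured cells is another check, although it might also fail to dimerize.

Any modification that emerges returns to your shortlist, though these blots will not tell you its function or what proportion of subunits carries it. If both remain undetectable after successful dissociation, with the controls working, you have much better grounds for choosing the threonine.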